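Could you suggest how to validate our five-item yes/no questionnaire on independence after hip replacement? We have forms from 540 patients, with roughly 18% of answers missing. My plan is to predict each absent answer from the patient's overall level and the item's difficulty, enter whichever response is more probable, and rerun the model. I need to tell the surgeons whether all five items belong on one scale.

Leave the blanks empty and fit your Rasch model to every observed answer by marginal maximum likelihood. Entering the more probable response replaces a smooth probability curve with a step, which survives refitting. With your share of gaps, the Q1 fit test could reject a sound scale about half the time, even if the omissions are pure accidents.

Compute scalability H from pairwise tables. Q1 may still reject a little too readily, so check it on fully answered forms too, remembering that these overstate independence if frailer patients skip more.

Should you need filled records, draw yes with probability 1/(1 + exp(δ − θ)), where δ is item difficulty and θ is patient ability. Do this only for patients with at least three answers, and publish the original difficulties.

These expectations rest on limited simulations. Before cutting an item, simulate from your fit, delete 18% both randomly and mainly among less independent patients, and see how rejection, H, reliability, latent variance and difficulty spread change.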